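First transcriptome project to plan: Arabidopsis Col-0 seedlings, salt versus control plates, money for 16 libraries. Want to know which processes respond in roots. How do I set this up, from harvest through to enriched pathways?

I'd run control and salt at two times, 3 and 24 hours, with four biological replicates each. That captures early signaling and later acclimation. If you only care about long-term growth on salt, use one time point with eight replicates.

Stratify sterilized seed for two to three days, then grow vertically on nylon mesh over half-strength MS agar for seven days. Transfer the mesh to plates with or without 125 mM NaCl, moving controls too. Pilot the dose first, aiming for slower root growth without bleaching and RD29A induction by qPCR.

Grow four independent batches, each containing all four conditions, and pool 30 to 50 roots per sample. Harvest salt and matched controls together, since time of day affects expression. Cut below the hypocotyl and freeze in liquid nitrogen within a minute. Extract in balanced batches with a plant column kit and DNase, aiming for RIN above 8. Order stranded poly(A) libraries at 20 million read pairs each.

Quantify with Salmon against Araport11, import with tximport and check a PCA. In DESeq2, fit ~ batch + group and contrast salt with control at each time. Rank all expressed genes by Wald statistic and run clusterProfiler's gseGO with org.At.tair.db, using Biological Process sets of 15 to 500 genes and FDR 0.05. Salt, water deprivation and abscisic acid responses should be near the top.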